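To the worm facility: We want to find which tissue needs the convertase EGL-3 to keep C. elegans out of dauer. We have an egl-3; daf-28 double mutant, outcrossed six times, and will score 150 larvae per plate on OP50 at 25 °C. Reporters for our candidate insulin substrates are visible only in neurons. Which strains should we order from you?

Reply: You are trying to locate the work of a protein that travels through the secretory pathway. Such a protein may leave its cell and meet its targets elsewhere, so a tissue that can supply it need not be one that normally must.

In insulin-dependent dauer formation, intestinal EGL-3 can rescue at least as well as neuronal EGL-3, possibly through secretion. Either line alone could persuade you that you had found the required tissue. The evidence is thin, however, and other labs find rescue confined to particular neurons for other phenotypes, so check it in your assay.

Order lines expressing EGL-3 in neurons, in intestine, and in muscle, which normally lacks it and so tests action at a distance. Any of them might rescue, so your negative controls are their non-transgenic siblings. Compare expression levels before ranking them. Then order single-copy rescue strains, plus separate neuronal and intestinal knockouts of the native gene in the daf-28 background. Call a tissue required only if removing the enzyme there raises dauer frequency.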